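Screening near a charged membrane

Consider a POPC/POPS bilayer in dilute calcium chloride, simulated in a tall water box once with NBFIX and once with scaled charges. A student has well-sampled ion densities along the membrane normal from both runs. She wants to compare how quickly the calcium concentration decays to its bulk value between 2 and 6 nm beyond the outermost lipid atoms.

The region of interest begins 2 nm from any lipid, far outside coordination range. Every ion there is hydrated, so the density profiles answer the question directly.

Profiles mislead when binding is compared within the headgroups, where hydrated and lipid-coordinated calcium share a depth and must be separated by counting oxygen contacts. The diffuse layer has no such ambiguity.

Overlay the curves as usual. Where the excess is small, fit c(z) − c_bulk = B exp(−z/λ), and report each decay length λ with its bulk concentration, since screening depends on ionic strength.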